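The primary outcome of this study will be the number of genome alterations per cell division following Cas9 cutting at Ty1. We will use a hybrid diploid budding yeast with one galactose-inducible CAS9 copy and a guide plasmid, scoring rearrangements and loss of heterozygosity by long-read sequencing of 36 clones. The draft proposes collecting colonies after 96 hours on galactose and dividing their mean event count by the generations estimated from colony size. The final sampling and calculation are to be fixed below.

In this system, the rare survivors of days on galactose have mostly lost CAS9, so their effective exposure is unknown and cannot support a rate. They average about three alterations, as do briefly induced cells, most of which survive.

We will instead induce for 4 hours in liquid 2% galactose and plate on glucose. We will sequence 24 pulsed clones and 12 uninduced clones grown with the guide. Because residual Cas9 could add later events, the rate will be approximate. Assuming one division, we will report the pulsed mean minus the uninduced mean.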